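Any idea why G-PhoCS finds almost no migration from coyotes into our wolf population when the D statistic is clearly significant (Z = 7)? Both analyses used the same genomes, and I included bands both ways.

My best bet is that your bands don't match the gene flow D is detecting. D shows excess allele sharing without identifying its direction or source. The donor could be an unsampled canid or another coyote lineage, or the exchange could involve an ancestral branch your bands don't cover. Gene flow from a more distant canid into your comparison wolves can also produce it. Recalculate D with different reference wolves, coyotes and outgroups, then add the bands or ghost population those results suggest.

The two results may also be compatible. With whole genomes, one or two percent admixture can give Z = 7, while G-PhoCS sees only a subset of short loci and fits a brief pulse poorly with its constant rate.

The quickest check is to estimate the admixture fraction with an f4 ratio and compare it with total migration, meaning the rate times the band's duration, after undoing the print factors. Look at the wolf to coyote band too, since it could explain D by itself. If that band exceeds about one migrant per generation, G-PhoCS may not resolve direction, so check replicate runs and simulations before trusting either rate.

If a real gap remains, the migration prior may be holding the chain near zero, so try several seeds with a prior less concentrated there. Failing that, fit an explicit pulse in fastsimcoal2, or look for coyote ancestry tracts, whose lengths also help date the event.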